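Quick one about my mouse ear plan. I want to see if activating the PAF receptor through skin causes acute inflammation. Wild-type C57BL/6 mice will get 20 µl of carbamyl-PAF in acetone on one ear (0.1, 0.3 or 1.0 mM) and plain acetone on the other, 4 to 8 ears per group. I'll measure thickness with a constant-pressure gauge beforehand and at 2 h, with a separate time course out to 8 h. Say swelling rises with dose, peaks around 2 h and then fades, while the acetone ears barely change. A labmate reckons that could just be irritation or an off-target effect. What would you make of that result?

The thing I notice is how little you're applying. Twenty microlitres at 0.1 to 1.0 mM is 2 to 20 nmol, or roughly 1 to 11 µg per ear. Carbamyl-PAF is an amphiphilic lipid, so it could disturb membranes at a high enough dose, but detergent-type irritation generally takes something like hundreds of micrograms or more. For your labmate to be right, it would have to be an unusually strong irritant, or hit another target more effectively than the receptor it potently activates, with only a fraction getting through the skin.

The timing fits the receptor as well. PAF signalling makes small vessels leak quickly, giving oedema that peaks early and clears, and your opposite ears account for acetone and handling.

I'd read that result as acute, dose-dependent, transient inflammation, very likely through the PAF receptor. An antagonist or receptor-knockout mice would let you formally claim receptor dependence, and I'd expect either to remove most of the swelling. Go ahead with the doses you have.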